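# Allowing for cells in 0.22 µm seawater filtrate

About a tenth of the heterotrophic prokaryotes in coastal surface seawater pass through a 0.22 µm polyethersulfone (PES) filter. This matters when you prepare diluent or collect cells for a community survey.

Smaller cells pass more readily. The filtrate is proportionally richer in Pelagibacterales, Actinomarina and Marine Group II archaea, while cyanobacteria are mostly retained. Some larger cells also pass. Flexible cells or oversized pores might explain this, but neither has been shown to be the cause. Passage varies with membrane material, so expect anything from about 1% to a quarter with other types. The fraction passing is not established for other PES brands, fresh water or cultured cells.

For dilution work, proceed as follows.

1. Check each batch with your own membrane and volume. Count stained whole water, fresh filtrate and a cell-free blank at identical cytometer settings that detect small, dim cells. If filtrate exceeds the blank, the passage fraction f is filtrate divided by whole water, both blank-corrected. Otherwise, treat starting carryover as negligible. Without counts, assume f ≈ 0.12 for PES.

2. Plan the starting abundance by mass balance, where N is whole-water abundance and D is the fraction of whole water in the mixture:

   N₀ = N × [D + (1 − D) × f]

   At f = 0.12, mixtures containing 50%, 20% and 10% whole water start at about 1.1, 1.5 and 2.1 times the nominal abundance, N × D.

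3. Count each mixture at time zero and calculate net growth over time t as ln(Nₜ/N₀)/t. Do not subtract the filtrate as a blank, because it contains real cells. By calculation, comparing final counts with the nominal starting abundance of a 20% mixture overstates growth by about 0.4 per day in a 24-hour incubation, and the error increases with dilution.

4. Incubate a filtrate-only control even if starting carryover is negligible, because passing cells may grow.

5. If you need cleaner diluent, first try a 0.1 µm filter and recount, since some cells may pass that too.

For surveys, a workable way to see what you miss is to collect the filtrate's cells on a 0.1 µm filter and sequence both fractions. Most sequences belong to taxa present in both, so passage mainly affects proportions, leaving small-celled groups underrepresented on the 0.22 µm filter. If you only need to know which taxa are common, use the usual 0.22 µm filter alone. If proportions or rare taxa matter, collect both fractions and weight them by cell counts when combining them.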